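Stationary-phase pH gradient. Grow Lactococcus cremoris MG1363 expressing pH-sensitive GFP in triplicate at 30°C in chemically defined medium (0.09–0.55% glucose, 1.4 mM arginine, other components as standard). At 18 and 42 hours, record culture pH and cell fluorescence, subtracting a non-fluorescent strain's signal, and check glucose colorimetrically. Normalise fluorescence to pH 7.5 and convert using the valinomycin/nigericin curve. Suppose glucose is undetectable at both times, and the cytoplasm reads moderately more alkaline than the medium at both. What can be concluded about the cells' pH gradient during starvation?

The gradient is the difference between cytoplasmic and medium pH, and both are measured at each time. Undetectable glucose establishes that the main energy source is gone by 18 hours, so the later reading follows at least a further day without it.

Arginine deserves consideration, because MG1363 can break it down through the arginine deiminase pathway, producing ATP and ammonia. To sustain the gradient at 42 hours, however, a useful supply would have to last that long. There is only 1.4 mM initially, and some goes into protein. At one ATP per arginine, the maximum yield is 1.4 mM, compared with roughly 10 to 60 mM from the 5 to 30 mM glucose. With a rough biomass of a few tenths of a gram per litre, even a modest consumption of 1 mmol per gram per hour would clear it within hours. Arginine may contribute around the onset of starvation, but is unlikely to be an appreciable fuel at 42 hours. Any effect of the released ammonia on the medium is already included in the measured culture pH.

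A second concern is that fluorescence might reflect changing GFP content or background. Subtracting the non-fluorescent strain handles background, while normalising to the sample's pH 7.5 signal accounts for the amount of fluorescent protein. Valinomycin and nigericin equalise internal and external pH for the calibration, so the converted value is a reasonable estimate of cytoplasmic pH within the sensor's responsive range.

The supported conclusion is that the cells retain a moderate pH gradient, alkaline inside, during glucose starvation at both 18 and 42 hours. Its size is the internal pH minus the medium pH for each culture. This is a population average, and it does not establish whether the gradient persists through residual proton pumping or through cytoplasmic buffering and low ion permeability.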